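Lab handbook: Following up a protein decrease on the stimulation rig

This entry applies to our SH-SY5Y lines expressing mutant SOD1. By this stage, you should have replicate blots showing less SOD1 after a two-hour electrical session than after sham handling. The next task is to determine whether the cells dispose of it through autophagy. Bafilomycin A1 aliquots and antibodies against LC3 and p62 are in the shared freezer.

A hasty report would exclude autophagy because SOD1 still disappears in bafilomycin. However, stimulation can return LC3-II almost to vehicle levels despite the drug, which an unstimulated pilot cannot reveal.

1. Plate SOD1 cells for vehicle and drug, each with and without current, so both conditions have a baseline. Include empty-vector cells if possible, since overexpression can alter responses.
2. Treat continuously for six hours and stimulate for the last two, so the block is established beforehand.
3. Harvest at switch-off, because markers could rebound during recovery.
4. Measure LC3-II relative to a loading control. Treat p62 as secondary, because it shifts less.
5. Confirm a drug-induced rise in shams, then divide the rise under stimulation by it. A quotient clearly below one across replicates means SOD1 loss cannot exclude autophagy.
6. If so, examine viability, lysosomal pH and drug inactivation, since the causes need different remedies. Validate any replacement inhibitor with current applied.

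This precaution rests on sparse evidence. If step 5 shows no interference, interpret the inhibitor comparison normally.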